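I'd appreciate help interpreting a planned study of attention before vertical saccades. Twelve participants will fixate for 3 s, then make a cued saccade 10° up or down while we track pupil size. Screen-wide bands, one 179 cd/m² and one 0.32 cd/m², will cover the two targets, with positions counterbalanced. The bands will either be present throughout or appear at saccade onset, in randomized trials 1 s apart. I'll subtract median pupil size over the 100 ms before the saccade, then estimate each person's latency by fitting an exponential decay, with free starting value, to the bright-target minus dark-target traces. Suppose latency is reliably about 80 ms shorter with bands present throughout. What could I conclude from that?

My first thought is that pupils respond more to light in the upper visual field, so continuously visible bands could create a starting offset that mimics an earlier response. But with counterbalancing, bright-above and bright-below displays contribute equally to bright-target and dark-target trials, so their effects cancel in the difference. Baseline subtraction and the free starting value absorb what remains. Faking 80 ms would take a substantial drift tied to target brightness, which this asymmetry doesn't supply.

I also wonder whether the newly appearing bands simply arrive late. Saccade detection and screen refresh typically cost roughly 10 to 30 ms, but the eye needs about 40 ms to land anyway. The bands should therefore be there by arrival, and an ordinary display lag would explain little of the effect.

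I would conclude that seeing the target's brightness beforehand advances the pupil's response to it by about 80 ms. Since both bands are visible and the saccade goal determines which dominates, the likeliest reading is that the light response begins to be prepared before the eyes move, consistent with a presaccadic attention shift for vertical saccades. I wouldn't treat 80 ms as the exact lead time of attention, or infer that the pupil itself moves before the saccade.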